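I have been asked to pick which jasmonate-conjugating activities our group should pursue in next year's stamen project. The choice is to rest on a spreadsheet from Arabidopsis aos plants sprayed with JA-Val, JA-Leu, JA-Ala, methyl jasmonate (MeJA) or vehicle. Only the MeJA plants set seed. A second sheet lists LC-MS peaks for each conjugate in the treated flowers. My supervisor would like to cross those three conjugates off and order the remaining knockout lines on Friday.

I should recommend keeping all three on the list until JA-Ile, applied in the same way, restores fertility. JA-Ile is the established hormone, yet spraying it leaves aos essentially sterile. Our selection rule would probably have discarded it too.

The MeJA column tells me only that these plants can be rescued. A polar, nonvolatile conjugate may never reach the anthers while they are responsive inside closed buds. The peaks don't help, because whole-flower extracts include surface residue and outer organs.

Here is what I need before we order anything.

First, I'll spray at least six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile, keeping MeJA plants elsewhere because of the vapor. If MeJA fails, I'll troubleshoot. Free jasmonic acid (JA) rescues too poorly to replace it.

Second, when JA-Ile fails, as I expect, I'll try application inside buds, or switch to COI1–JAZ binding with several JAZ proteins. Both are unproven fixes, and the barrier itself is inferred from limited evidence. I wouldn't count on dipping or going up to 1 mM.

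Third, once JA-Ile rescues repeatedly, I'll give each candidate identically beside all three controls. I'll include aos gh3.10 jar1, since ordinary aos can rebuild released JA into JA-Ile. LC-MS should confirm that the triple mutant makes none above the background in extraction blanks and untreated aos.

Finally, I'll record responding plants and siliques per plant, disregarding stray siliques that don't recur.

A candidate that fails alongside JA-Ile stays undecided. One that fails while JA-Ile works moves down the list as less active or less well delivered. Rescue of aos alone suggests conversion. Rescue of the triple mutant probably bypasses JA-Ile, though another metabolite could be responsible, as even MeJA can rescue it weakly.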